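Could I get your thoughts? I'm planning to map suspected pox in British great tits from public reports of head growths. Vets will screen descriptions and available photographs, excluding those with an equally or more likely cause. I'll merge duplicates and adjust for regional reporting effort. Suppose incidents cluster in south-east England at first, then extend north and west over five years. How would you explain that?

I'd read that as pox emerging in south-east England and spreading north and west, probably through local bird movements, with transmission by biting insects, contact and shared feeders. Could other growths be fooling us? Some ticks, injuries or tumours will slip through, but pox nodules on great tits are often large and distinctive, and your vets are removing doubtful cases. The remaining errors should be scattered across regions and years. To create this pattern, a lookalike would itself have to advance across the country, which is unlikely. With duplicates merged and reporting effort accounted for, I'd describe it as range expansion of suspected pox from a south-eastern focus.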